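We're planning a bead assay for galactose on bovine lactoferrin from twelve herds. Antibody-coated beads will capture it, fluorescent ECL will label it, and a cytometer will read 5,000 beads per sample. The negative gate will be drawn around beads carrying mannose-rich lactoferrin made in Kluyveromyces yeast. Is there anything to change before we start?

Your only reference is something expected to do nothing. Should it evoke the response itself, real responses will look ordinary. In studies of detachment, a "neutral" nature video makes control participants feel detached, so the actual induction seems weak.

Here, bright yeast-protein beads would widen the gate until it swallowed galactosylated samples. On arrays, Pichia protein showing only high-mannose glycans can bind ECL more than a galactosylated form does, and also bind GSL-1 and EEL, possibly through mannose. Reports conflict, and your yeast and format differ, so treat this as a suspicion.

Check your control against buffer-only beads first. Base the gate on bovine lactoferrin digested with β1-4-galactosidase, at its replicate mean plus three standard deviations. Verify removal and equal capture, and include a mock digest, which should stay bright if galactose is present.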